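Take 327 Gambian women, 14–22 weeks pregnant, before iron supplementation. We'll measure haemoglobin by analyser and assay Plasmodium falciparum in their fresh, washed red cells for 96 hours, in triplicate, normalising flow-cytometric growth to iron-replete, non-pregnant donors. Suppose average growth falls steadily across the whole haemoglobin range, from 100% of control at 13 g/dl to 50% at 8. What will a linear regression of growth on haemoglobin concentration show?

I have a fall of 50 percentage points over 5 g/dl, which is 10 points per g/dl, so I want to see whether anything would stop a regression from recovering that.

Could the result depend on treating haemoglobin as continuous, given that guidelines disagree about anaemia in pregnancy? That would matter if growth changed abruptly at a threshold, but here it declines steadily throughout. Moving a cut-off from 11 to 10.5 g/dl would relabel many women and alter the category means, yet no cut-off enters the regression. Categories would only give me a coarser view of the same gradient.

Next I wonder whether the cultures hit a ceiling. Ninety-six hours allows about two cycles, so a typical start near 0.5% parasitaemia, multiplying roughly three- to fourfold per cycle, would finish at about 5 to 8%. Uninfected cells remain plentiful, and the medium should cope at low haematocrit with ordinary feeding. Exhaustion would flatten the upper end of the relationship, which the stated pattern doesn't show. Halving final growth requires each cycle to run at about 71% of control, a plausible deficit for small, iron-poor red cells.

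Then I set the signal against the noise. If haemoglobin has a standard deviation of roughly 1.3 g/dl, analyser error of 0.1 to 0.2 would weaken the slope by only about 1 to 2%. With residual scatter in growth of, say, 25 points, 327 women give a standard error near 1 point per g/dl, about a tenth of the slope.

I expect a clear positive linear association, with growth rising about 10 percentage points of control per 1 g/dl of haemoglobin. The fitted line would be approximately growth = 10 × haemoglobin − 30 between 8 and 13 g/dl, giving 75% at 10.5. On my assumed scatter, the 95% interval for the slope would be roughly 8 to 12, although individual women would vary widely around the line.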